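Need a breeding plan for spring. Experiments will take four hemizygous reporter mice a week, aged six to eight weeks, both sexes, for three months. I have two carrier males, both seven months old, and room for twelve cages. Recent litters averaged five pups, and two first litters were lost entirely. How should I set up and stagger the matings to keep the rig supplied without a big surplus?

Rotate wild-type females through both males, starting one new pair of females each week, beginning ten weeks before the first experiment.

Thirteen weeks of experiments needs 52 carriers, or about 104 weaned pups. That is 21 surviving litters of five, so 26 matings just covers it if four in five succeed. Allow about 14 to 16 females, aged eight to twelve weeks or already proven, and reuse the good mothers after weaning.

The twelve cages divide up like this:

- Two are mating cages. Male A gets two females in odd weeks and male B gets two in even weeks, with each pair staying a fortnight. Add a third female in the first two rounds to cover lost first litters.
- Five are maternity cages. Each pair moves out together and stays together until weaning, ideally with a first-time mother alongside an experienced one.
- Five hold weaned carriers, separated by sex, with about 16 to 20 mice at any time. Genotype at around two weeks so that noncarriers never take up this space.

Keep starting matings for thirteen weeks, with the last about ten weeks before the final experiment. The age window smooths out uneven weeks, provided the oldest eligible mice go first. Count carriers every fortnight, adding a female to the next round if there are fewer than eight new ones and dropping one if there are more than eleven.

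The males are the weak point, since they will be at least ten months old by the end. Mate both now to confirm fertility and keep two carrier sons as replacements. Replace either male if two successive pairs fail to conceive. To protect litters, provide plenty of nesting material and avoid cage changes from a few days before birth until five days after.

Check that the facility allows two litters per cage. If it doesn't, this schedule needs about four more cages, or the experiments can run at three mice a week for seventeen to eighteen weeks.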